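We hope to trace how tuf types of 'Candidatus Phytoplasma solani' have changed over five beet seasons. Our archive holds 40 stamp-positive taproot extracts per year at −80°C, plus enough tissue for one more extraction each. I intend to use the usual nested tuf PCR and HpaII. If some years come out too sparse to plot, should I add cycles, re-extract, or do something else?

Both of your suggestions send a confirmed positive back into the test that has just missed it. When a known target goes undetected, the fault need not lie with the specimen, and persisting can consume irreplaceable material without adding information.

You could spend the last of your tissue and still have thin years, perhaps wrongly blaming their age. The years that do plot could also appear falsely stable, since a shift from tuf-b to tuf-d is invisible with HpaII.

Leave the tissue frozen and try other primers. A failure rate approaching one half can occur with the standard nested PCR in stamp-positive beet taproots. Its cause has not been identified, but there is an effective workaround. Amplify the existing extracts of all faint and negative samples with fusAF1/tufBR1, and follow with a semi-nested fusAF2/tufBR1 round. Most should then yield a product. For all five seasons, digest one portion with HpaII at 37°C and another with TaiI at 65°C, alongside references from the same primer system, and plot tuf-d as a separate line.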